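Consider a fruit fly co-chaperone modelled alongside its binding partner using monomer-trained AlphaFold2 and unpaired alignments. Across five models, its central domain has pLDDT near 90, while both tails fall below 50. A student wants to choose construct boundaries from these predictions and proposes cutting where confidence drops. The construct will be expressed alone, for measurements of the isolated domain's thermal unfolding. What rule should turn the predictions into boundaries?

pLDDT estimates local accuracy, so a folded domain can score highly however its partner is placed. It follows that judging docking needs further evidence, and interface energy after constrained relaxation tends to outperform confidence there. That advantage varies between labs and needs checking on solved complexes.

Here the domain will be studied alone, so the pose never enters the decision. Local structure is what matters, and the student's rule follows directly. Keep the continuous domain with pLDDT above about 70, leave a few flanking residues, and avoid cutting through helices or strands.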